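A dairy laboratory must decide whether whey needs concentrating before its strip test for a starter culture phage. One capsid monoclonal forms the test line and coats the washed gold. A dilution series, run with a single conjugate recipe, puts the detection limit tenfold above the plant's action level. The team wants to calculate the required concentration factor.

The factor equals detection limit ÷ (action level × fractional recovery). That limit depends on phage being both labeled and captured. Detector arrives first, and covering a fraction f of N epitopes leaves N(1 − f) for capture. Thus even washed conjugate can weaken lines when overdosed.

Before calculating, cross 0.5–2 times the minimum salt-stable antibody loading with optical densities 0.5–8 at constant volume, using weak-positive and blank whey. Experience is mixed: some strips peak near 0.5, others at a background-limited 4–6. Remeasure the limit with your strongest clean, stable combination.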